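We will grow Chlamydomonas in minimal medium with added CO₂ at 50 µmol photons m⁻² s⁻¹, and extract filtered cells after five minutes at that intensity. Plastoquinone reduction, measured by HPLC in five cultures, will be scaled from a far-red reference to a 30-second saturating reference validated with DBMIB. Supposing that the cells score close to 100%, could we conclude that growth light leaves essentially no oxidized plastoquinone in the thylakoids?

Review: This inference equates two readings reached over very different times. When an assay sums a fast compartment and a slow one, the same total can mean either that the first is full or that both are partly filled.

Your reference reports on rapidly accessible plastoquinone. During five minutes, however, some plastoquinol probably swaps with oxidized molecules from storage, and the extract cannot tell you where it was. You could therefore declare the thylakoid pool exhausted while it still has acceptors to spare.

A score of 100% would show only that sample and reference have equal reduced fractions. It isn't even the highest score available. Although DBMIB agrees with the reference at about half of total plastoquinone, five minutes at 100 µmol m⁻² s⁻¹ can reduce some two-thirds, scoring near 160%.

Please drop the thylakoid claim. Lead with the reduced share of total plastoquinone, using 5 mM NaBH₄ on a split extract to obtain the total. State both reference values and the illumination conditions, and describe the scaled figure as an index that may run beyond 100%.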